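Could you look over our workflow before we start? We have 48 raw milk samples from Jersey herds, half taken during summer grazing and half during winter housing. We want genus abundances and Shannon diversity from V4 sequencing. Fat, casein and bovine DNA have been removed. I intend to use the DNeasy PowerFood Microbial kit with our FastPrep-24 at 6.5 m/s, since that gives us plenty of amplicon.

Add a digestion before the beads. Without it, expect smaller Staphylococcus and Streptococcus shares and lower Shannon diversity, even with plentiful amplicon.

1. Suspend each pellet in 450 µL MBL containing 100 U mutanolysin and lysozyme. The published lysozyme dose is unclear, so adopt 25 µg/mL final and record it.
2. Shake at 350 rpm and 37 °C for 30 minutes.
3. Add 10 µL of 12.5 mg/mL proteinase K and shake for another 30 minutes at 55 °C. Longer incubations add little.
4. Heat at 70 °C for 10 minutes, beat, purify on the column and elute in 35 µL water.

Settle your speed beforehand, because more force can distort proportions too. Digest a known mixture of intact staphylococci, streptococci, Corynebacterium and Gram-negatives. Beat portions gently (4 m/s, 10 seconds) or hard (6.5 m/s, six 30-second runs, iced halfway), and use the more accurate setting for both seasons.

Findings vary between laboratories, so also extract replicates of one Jersey milk with and without enzymes. Omit them only if the profiles agree within replicate variation.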